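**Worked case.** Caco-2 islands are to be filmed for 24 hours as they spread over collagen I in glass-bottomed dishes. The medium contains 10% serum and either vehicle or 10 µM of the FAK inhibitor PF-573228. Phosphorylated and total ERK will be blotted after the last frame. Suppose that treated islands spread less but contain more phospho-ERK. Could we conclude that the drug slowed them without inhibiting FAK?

**Analysis.** The proposed inference runs backward from a downstream signal to the state of an upstream enzyme. It requires the two to move together. Where pathways branch and regulate themselves, suppressing one member can leave another unchanged or drive it upward, so the backward step is unreliable.

Here ERK is serving as evidence about FAK, which is never measured. Its rise would lead us to deny an inhibition that may well have occurred.

**Resolution.** The conclusion does not follow. In Caco-2 cells, PF-573228 can reduce FAK phosphorylation and migration while raising phospho-ERK, by roughly 40% at one hour and toward twofold at a day. This is not universal: other laboratories find lower or unchanged phospho-ERK in other systems, and each culture must be checked.

Prepare sister dishes for harvest at one hour and at the last frame, with vehicle at both times. Measure FAK-pY397 and phospho-ERK against their respective totals, and test for changes in either direction. A fall in pY397 establishes FAK inhibition even when ERK rises. Whether that inhibition causes the rise is a separate question, since an off-target action remains possible. To address it, run several doses and an unrelated FAK inhibitor, and see whether the overshoot recurs.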